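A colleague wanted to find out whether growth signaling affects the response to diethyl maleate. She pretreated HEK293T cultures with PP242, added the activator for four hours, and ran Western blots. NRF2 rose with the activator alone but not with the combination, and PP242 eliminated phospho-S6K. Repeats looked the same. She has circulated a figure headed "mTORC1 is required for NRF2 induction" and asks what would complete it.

Most people would add a translation assay next, reasoning that NRF2 must be constantly replaced and mTORC1 promotes protein synthesis. Yet lower translation would not show which PP242 target mattered. In HEK293T cells, Torin1, rapamycin and starvation can all leave NRF2 induction intact when PP242 abolishes it. Her phospho-S6K blot and consistent repeats would look the same if the block were off-target. She should establish the target first.

1. Run vehicle, PP242, Torin1, rapamycin, and serum and amino acid deprivation together, each with and without four hours of diethyl maleate. Begin with 250 nM Torin1 and 20–100 nM rapamycin. Hold oxygen constant, because hypoxia can itself weaken induction by electrophiles.

2. Measure phospho-S6K and phospho-4E-BP1 beside NRF2, plus phospho-AKT Ser473 for any mTORC2 claim. Titrate PP242 and Torin1 to equivalent suppression. This pairing matters most, because Torin1 is a structurally different active-site inhibitor, while rapamycin spares much 4E-BP1 phosphorylation and acute mTORC2 activity.

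3. Calculate induction as loading-normalized NRF2 with activator minus that without. Test each treatment's induction directly against vehicle's.

4. If PP242 is the sole blocker at matched suppression, report a probable off-target effect. If Torin1 blocks as well, treat mTOR as plausible and seek genetic confirmation.

5. Only then locate the affected step. Apply 10 μM MG-132 or 2 μM MLN4924 for three to four hours, with and without PP242. Normal accumulation argues against a synthesis defect, while reduced accumulation still leaves the target unidentified.

She needs to see the outcome for herself. The off-target interpretation rests on limited blotting in one line, with no genetic proof or known alternative target, and other laboratories' results are mixed. mTOR could still matter in other cells or over longer treatments. For now, her heading should read "PP242 prevents NRF2 induction," with a legend noting that this may be independent of mTOR.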